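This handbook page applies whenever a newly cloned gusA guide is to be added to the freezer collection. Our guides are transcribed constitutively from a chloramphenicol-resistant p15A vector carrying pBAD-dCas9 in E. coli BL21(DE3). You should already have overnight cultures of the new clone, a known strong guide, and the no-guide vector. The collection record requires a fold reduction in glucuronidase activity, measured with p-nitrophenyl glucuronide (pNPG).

Grow these cultures without arabinose. Basal pBAD expression can give about 100-fold knockdown, whereas 0.2% arabinose suppresses gusA itself and erases range that no matched control can restore.

1. Subculture 1:50 in selective LB with 1 mM pNPG for three hours at 37°C to induce gusA. Add no glucose, which also suppresses it.
2. Grow another no-guide culture without pNPG to establish the baseline.
3. Wash to remove yellow product, measure OD600, and treat with SDS and chloroform so uptake cannot limit the reaction.
4. Combine 20 µL of cells with 80 µL of 1.25 mM pNPG in 20 mM HEPES, 150 mM NaCl, pH 7.5. Follow A405 each minute at 37°C to find the linear slope.
5. Correct for cell number using 1000 × slope / (0.02 × OD600), and record induced control activity divided by guide activity.
6. Confirm roughly 100-fold induction by pNPG and near-baseline activity with the reference guide, because leakage varies. If all guides fail, try very low arabinose doses, rejecting any that lower control activity.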